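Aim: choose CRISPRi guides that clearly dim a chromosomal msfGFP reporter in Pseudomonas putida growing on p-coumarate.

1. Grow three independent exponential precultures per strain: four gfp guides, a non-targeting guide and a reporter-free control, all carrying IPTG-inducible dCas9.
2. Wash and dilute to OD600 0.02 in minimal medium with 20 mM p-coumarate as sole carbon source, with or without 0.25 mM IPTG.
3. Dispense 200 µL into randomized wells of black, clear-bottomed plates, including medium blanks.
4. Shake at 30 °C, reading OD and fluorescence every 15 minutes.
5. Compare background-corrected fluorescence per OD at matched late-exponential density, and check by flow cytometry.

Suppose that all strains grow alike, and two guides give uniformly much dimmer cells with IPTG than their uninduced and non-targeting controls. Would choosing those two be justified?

Dimmer wells could mean less GFP or just a poorer view of it, so let's start with the medium. p-Coumarate absorbs strongly in the ultraviolet, but very little near 485 nm, where we would normally excite msfGFP. Its consumption can raise the medium's pH, and aromatic acids can stress membranes, either of which might alter fluorescence. However, all strains grow alike and are compared at matched density, so they should have consumed similar amounts and face similar conditions. Pseudomonas putida can also release fluorescent pyoverdine in minimal medium, but the reporter-free strain estimates that background, and cytometry largely separates cellular signal from anything dissolved.

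Next we consider what induction does besides enabling the guide. IPTG is not a carbon source for this organism, and it does not absorb at GFP wavelengths. Making dCas9 could burden protein synthesis, but the induced non-targeting strain bears that burden too and remains bright. A particular guide might hit an unintended gene, including one needed for coumarate use, yet equal growth argues against a harmful effect, and two different guides are unlikely both to dim GFP strongly by accident. Leaky dCas9 expression would dim the uninduced controls and make us underestimate repression.

The plate brings evaporation and limited oxygen, and GFP needs oxygen to mature while aromatic breakdown also consumes it. Still, randomized wells with matching growth should share those limitations, so they would not single out two guides only when IPTG is present. Clumping or cell shape could distort fluorescence per OD, but uniformly dimmer individual cells rule against that explanation and against a mixture of silenced cells and escapers. Existing GFP must be diluted by growth, and roughly four or five doublings allow that, with any remainder again understating the knockdown.

I am confident that the risk of a misleading choice is small. Choosing those two guides is justified for dimming this reporter during growth on p-coumarate, and we should go ahead as planned.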